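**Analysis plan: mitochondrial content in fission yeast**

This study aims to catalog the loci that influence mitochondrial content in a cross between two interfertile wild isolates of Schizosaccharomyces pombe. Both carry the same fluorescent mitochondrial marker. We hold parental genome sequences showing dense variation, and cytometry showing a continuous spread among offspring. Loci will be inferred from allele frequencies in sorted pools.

The primary analysis will use third-meiosis haploids, produced by two additional rounds of large-scale, unselected random mating and sporulation. First-generation pools could conceal adjacent alleles whose effects offset each other, and repeated enrichment would not separate them. Any delay will therefore cost us repeat sorts before it costs a meiosis.

We will compare the 5% tails, retaining the sign of each frequency difference to distinguish opposing neighbors. Because intercrossing has had mixed success elsewhere, we will process first-generation pools identically and compare peak number and width at equal false discovery rates.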